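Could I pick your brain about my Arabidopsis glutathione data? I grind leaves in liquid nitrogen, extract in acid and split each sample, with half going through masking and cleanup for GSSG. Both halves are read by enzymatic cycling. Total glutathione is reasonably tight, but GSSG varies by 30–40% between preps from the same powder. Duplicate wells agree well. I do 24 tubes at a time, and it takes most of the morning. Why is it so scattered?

Most likely, a variable amount of GSH is oxidizing or escaping masking while the tubes wait. Your duplicates and totals point to the GSSG branch, and if only 5% of the pool is oxidized, another 2% raises your result by 40%.

The risky period is after neutralization. Keep extracts acidic on ice, work in sets of six to eight, and add the masking reagent before raising the pH. With 2-vinylpyridine, use about 2 µL per 100 µL at pH 6 to 6.5 for a fixed 30 to 60 minutes. Vortex as you neutralize and check each tube, since low pH slows masking and overshooting speeds oxidation.

The next suspect is uneven cleanup, because leftover reagent, especially NEM, inhibits the reductase. Standardize the spins or extractions and treat standards identically. Also keep the powder frozen until it meets the acid, as thawing changes GSSG without much affecting the total.

To separate these, split one pooled acid extract across the start, middle and end of a normal run, then spike part of each finished sample with GSSG. A rise with waiting time means oxidation, uneven spike recovery means carryover, and tight results implicate powder handling. Include a GSH-only tube to reveal incomplete masking.

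If scatter persists with 2-vinylpyridine, switch to NEM, which blocks within minutes but needs thorough removal.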